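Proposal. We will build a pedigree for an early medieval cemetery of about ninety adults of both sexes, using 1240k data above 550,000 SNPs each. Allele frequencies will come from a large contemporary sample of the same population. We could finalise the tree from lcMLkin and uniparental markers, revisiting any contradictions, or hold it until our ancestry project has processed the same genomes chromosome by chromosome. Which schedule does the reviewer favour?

Review. Poorly matched allele frequencies are the standard objection, and your reference sample answers it. The weakness of the first schedule is that it relies on mistakes announcing themselves. A wrong classification produces a contradiction only where other evidence bears on it, so the least connected cases are the most likely to stay wrong.

Consider two adult women with the same mitochondrial haplotype and few sampled relatives. Only k0, the estimated fraction of the genome without identity by descent, would separate sisters from mother and daughter. An overestimate would put two generations on one row, and the tree might look perfectly consistent.

I favour the second schedule. lcMLkin can place a parent and child within its sibling cluster at the coverage you propose. Genotype errors can mimic unshared DNA, but neither the cause nor the frequency of this failure is established.

Please add two routine analyses to the chromosome work. Impute individuals separately with GLIMPSE, run ancIBD, and plot number against total length of segments above 12 cM for all pairs. Near-complete sharing in few segments marks parent and child. Then plot pseudo-haploid mismatch, widening from 1 Mb windows until the standard error is well below a quarter of the unrelated rate. Parent and child give a level profile, and siblings a stepped one. Compare with secure pairs of similar coverage, follow the two analyses where they agree, and leave the type open where they don't.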